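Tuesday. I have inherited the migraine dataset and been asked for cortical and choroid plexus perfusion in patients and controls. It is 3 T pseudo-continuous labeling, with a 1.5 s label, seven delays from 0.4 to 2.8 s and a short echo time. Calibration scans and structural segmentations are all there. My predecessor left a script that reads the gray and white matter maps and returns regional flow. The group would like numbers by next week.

The script reads only two maps, although both targets sit against cerebrospinal fluid (CSF). It therefore assumes that the fluid has no difference signal. But labeled water gets in, and with a T1 near 4.3 s it lasts. Most of it will be booked as gray matter (GM), so I should expect cortex about 10% high and plexus about 30% high. Any group difference in fluid volume could then look like a migraine effect.

I'll start by bringing the GM, white matter (WM) and CSF fractions into perfusion space. I need to see that the segmentation calls the plexus GM. If I end up giving the plexus a separate column, CSF still stays.

Next I'll reduce arterial signal by fitting each voxel with Buxton plus 2·α·M0b·aBV·exp(−ATT/T1b), then subtracting that term. It applies from arrival time ATT until ATT + 1.5 s. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

Then comes the change that counts. At all seven delays, I'll solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in a sliding 5×5 in-plane kernel, with one row of fractions per voxel. Flow comes from fitting the kinetic model to the pure GM signal, mGM. My plexus region will take in the neighboring fluid too.

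Someone will ask whether mCSF shows blood–CSF exchange. It can't, because arteries run through those spaces and subtraction won't fully clear them. An early peak that falls quickly would give them away, since real CSF signal builds slowly. Where fluid is scarce, the coefficient is unstable anyway.

The accuracy argument rests on simplified simulations, so I want my own check. I'll rerun without CSF and plot the relative difference by delay and in 10% GM bins, excluding voxels over 30% WM. I expect the gap mainly near sulci and ventricles, and little above 90% GM.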